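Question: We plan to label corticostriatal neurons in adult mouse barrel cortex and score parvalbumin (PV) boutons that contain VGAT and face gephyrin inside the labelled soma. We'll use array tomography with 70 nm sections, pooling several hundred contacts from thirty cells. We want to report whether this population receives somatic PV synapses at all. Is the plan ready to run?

Best answer: People will worry about boutons that really belong to a neighbouring cell, but your thin sections let you place the gephyrin within the labelled soma.

More interesting is that one marker has a veto. Such rules discard real cases that lack the marker, which misleads when a conclusion rests on totals or on groups with unequal losses. Gephyrin misses up to about a third of somatic PV synapses and only a tenth of dendritic ones, so comparing those compartments calls for a receptor marker such as GABA-A α1.

You, however, are asking about presence. Losing a third of several hundred candidates won't turn a yes into a no, and missed synapses cannot create false ones. Run it with gephyrin as planned.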